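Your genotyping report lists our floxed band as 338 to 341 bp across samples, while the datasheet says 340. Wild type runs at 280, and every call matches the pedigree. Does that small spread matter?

No, that spread doesn't matter, and you can use the calls as they stand. Fragment sizes are estimated from migration against a standard, so readings of 338 to 341 bp for a 340 bp product are ordinary measurement variation, at well under 1% from the expected size. Your alleles are 60 bp apart, which leaves no room for confusing them, and the agreement with the pedigree supports the calls.

There is no need to rerun or sequence these samples. For future batches, I'd keep the scoring simple:

1. Accept about 330 to 350 bp as floxed and 270 to 290 bp as wild type, calling a heterozygote when both are present.
2. Include a known heterozygote and a no-template control. The heterozygote shows where both products run that day, which is a better reference than the datasheet.
3. Repeat a sample only if its band is very weak, falls outside those windows or conflicts with the parents' genotypes. Repeat the batch if the blank shows either product.

If you ever check them in house, a 2% agarose gel with a 100 bp ladder will separate the two bands comfortably.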